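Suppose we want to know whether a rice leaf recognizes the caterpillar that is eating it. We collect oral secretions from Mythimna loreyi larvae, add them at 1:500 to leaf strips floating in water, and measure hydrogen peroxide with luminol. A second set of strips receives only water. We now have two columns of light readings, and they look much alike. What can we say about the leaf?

We can say very little yet, because crude secretions suppress luminol's light even at 1:500 and can hide an entire burst. Diluting further weakens the elicitor too. The inhibitor appears to be a small molecule, so heating or sterile filtration is unlikely to help.

What works is dialysis. Spin out the debris, put the unheated supernatant in tubing with a 3.5 kDa cut-off, and leave it overnight in plenty of cold water, with several changes. Keep what stays inside. Give that to rested strips at 1:100, allowing for any swelling. Read before treatment and at about one, three and five hours beside water controls, convert with a peroxide standard curve, and subtract the starting value.

Check the preparation without tissue as well. A 2 µM peroxide spike should add about as much light in its presence as in water. If it adds much less, dialyze further.

Remember that small elicitors can also leave the tubing. Your conclusion about recognition will therefore concern the large molecules in the secretions.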